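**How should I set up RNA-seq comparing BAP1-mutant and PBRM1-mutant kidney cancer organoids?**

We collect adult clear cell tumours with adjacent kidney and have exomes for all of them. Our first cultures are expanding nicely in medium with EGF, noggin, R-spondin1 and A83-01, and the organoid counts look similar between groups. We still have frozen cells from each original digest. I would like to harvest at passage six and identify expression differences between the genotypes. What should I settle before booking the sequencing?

Settle whether passage six will still be tumour. A83-01 and R-spondin1 promote normal kidney organoids, whereas renal carcinoma generally does fine without them. Your gene list could simply reflect how much normal epithelium has grown into each culture.

Check the current lines for 3p loss and their known mutations. If mutant allele fractions are sliding, return to the frozen digests and start with both supplements absent. Retain EGF at 50 ng/mL. People are tempted to remove it because VHL loss drives autocrine EGFR signalling, but that usually costs them the tumour organoids.

Rather than predicting needs from your exomes, take several tumours from each group, plus adjacent kidney, and withdraw each supplement in turn at equal seeding density. Normalise two-week counts to each sample's complete-medium control. A useful omission spares tumour number and morphology while reducing normal growth. Make sure the omissions also work together across passages, then grow both genotypes in the same medium.

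This does not guarantee purity, so verify histology, mutations and copy number against the parent tissue at harvest.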